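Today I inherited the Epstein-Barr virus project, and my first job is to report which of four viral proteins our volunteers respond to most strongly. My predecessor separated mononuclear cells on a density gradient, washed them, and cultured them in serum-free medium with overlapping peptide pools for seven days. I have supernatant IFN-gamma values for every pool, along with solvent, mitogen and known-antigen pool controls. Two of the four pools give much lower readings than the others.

Short peptides can lose their effect during a week in diluted whole blood, probably through protease attack, which is why such cultures call for recombinant protein. My cells, however, were isolated, washed and grown without serum, so that exposure is absent. I will subtract each volunteer's solvent background and rank the pools as usual, treating the low readings as weaker responses. Evidence on this distinction is sparse and reports vary, so I will confirm that the known-antigen pool worked on these plates. I see no reason to order proteins.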